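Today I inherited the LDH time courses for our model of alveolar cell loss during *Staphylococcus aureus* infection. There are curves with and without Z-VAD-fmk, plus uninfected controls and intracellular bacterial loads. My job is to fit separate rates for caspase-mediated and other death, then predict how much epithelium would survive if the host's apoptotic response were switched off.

Z-VAD-fmk inhibits bacterial staphopain A as well as host caspases, and staphopain A itself promotes apoptosis-like epithelial death. If I assign the whole gap between curves to caspases, I may overpredict survival. Including bacterial load won't help, because early replication doesn't need this protease.

Most early lysis can depend on staphopain, so the error could be large. I can't borrow a correction factor, though, because inhibition of purified enzyme doesn't tell me what happens in cells.

The input my prediction really needs is a time course from caspase-knockout cells. I'll ask for that, along with treated and vehicle curves for wild-type, protease-null and complemented bacteria. At each time I'll compute 1 − (drug LDH / vehicle LDH), with matched uninfected backgrounds removed. Any protection remaining in the null strain needs another target, while its disappearance could mean direct inhibition or downstream caspases.

The runs must last until the null strain lyses cells, or I'll mistake delay for survival. Meanwhile, I'll label my parameter "Z-VAD-sensitive lysis" and leave the caspase rate undetermined.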